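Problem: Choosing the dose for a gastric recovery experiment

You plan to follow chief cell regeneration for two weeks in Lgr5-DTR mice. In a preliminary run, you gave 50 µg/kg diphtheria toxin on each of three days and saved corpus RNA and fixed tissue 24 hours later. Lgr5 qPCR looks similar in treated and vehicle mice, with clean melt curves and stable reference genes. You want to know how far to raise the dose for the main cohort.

Stain the saved tissue for gastric intrinsic factor (GIF) before changing the dose. Your regimen may already remove nearly every chief cell. Surviving gland and isthmus cells appear to increase Lgr5 enough to leave total mRNA undiminished, and their transcripts also confound in situ hybridization.

Score vertical glands in equivalent corpus regions, costaining with GSII and Ki67 and noting GIF+GSII+ cells separately. Each animal's depletion equals 1 − (GIF+ cells per gland ÷ vehicle mean).

If basal GIF+ cells are almost gone and controls retain them, keep the dose. Use 80–90% as a provisional, unvalidated threshold. Confirm cell absence histologically, and expect more Ki67 nearby, lower Gif and higher Rspo3. If the GIF+ compartment remains intact, check genotype and delivery.

Include a 24-hour group in the main cohort, because markers begin returning by day three and later samples cannot establish the initial loss.

This pattern rests on little evidence, and other labs' findings are inconsistent. Test it by measuring Lgr5 and GIF together throughout your recovery series.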